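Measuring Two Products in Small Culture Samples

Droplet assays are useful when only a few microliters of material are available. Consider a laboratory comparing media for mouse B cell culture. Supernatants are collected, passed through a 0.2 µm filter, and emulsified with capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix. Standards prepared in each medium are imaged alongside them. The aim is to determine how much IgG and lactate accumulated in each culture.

Filtration leaves these droplets free of cells. The loss of Alexa Fluor 647 signal that can spoil combined IgG and lactate assays arises when living B cells are enclosed with the lactate mix, whereas cell-free droplets remain essentially stable. Here the standards properly represent the samples, and ordinary calibration is sufficient. Measure each droplet's bead-to-droplet ratio and read IgG from the matching curve. Read lactate at the same reaction time as its standards. Dilute and repeat samples outside either working range, correct for blanks and dilution, and average the droplets to obtain one value per analyte for each culture.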